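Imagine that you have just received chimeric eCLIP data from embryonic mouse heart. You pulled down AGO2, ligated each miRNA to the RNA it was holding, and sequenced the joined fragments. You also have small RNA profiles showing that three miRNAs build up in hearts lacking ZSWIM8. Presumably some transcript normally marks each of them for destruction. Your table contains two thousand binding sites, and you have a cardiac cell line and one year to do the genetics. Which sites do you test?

Think about what makes a site destructive. Usually it pairs extensively with the miRNA's 3′ end, which changes the shape of AGO so that ZSWIM8 can act. Read counts tell you little about that shape. In chimeric eCLIP, just as in CLASH, they blend expression, binding and ease of ligation, and ordinary targets contribute most of them. So let a chimera tell you that binding happened, and keep the sites with few reads.

First, extend each peak roughly 10 nucleotides upstream, where the miRNA's tail would pair, and predict the duplex. Now be strict. Demand a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match. Keep both UTRs and noncoding RNAs, even largely nuclear ones. Throw out anything with more than seven mismatches in a row after the seed. Insist on six or more consecutive pairs within the last 13 miRNA nucleotides. Then require positive vertebrate phyloP twice, once for the seed match and once for the segment that pairs with the tail.

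Here is the step to remember. Calculate the minimum free energy between the target and the 3′ region alone, using RNAhybrid, and put the most negative first. If you included the seed, a strong seed could disguise a weak tail.

Labs have had mixed success with this, so see whether a known trigger, such as Cyrano for miR-7, comes out near the top. That check is partly circular, since known triggers inspired the filters.

Take about three candidates per miRNA, making sure that your cells express them and degrade the miRNA through ZSWIM8. With CRISPR interference, require two guides to raise the miRNA while sparing its passenger. Then delete the endogenous site, because knockdowns can mislead. If ZSWIM8 loss still raises the miRNA afterward, suspect another trigger and combine deletions.

Expect only a few successes. If you get none, consider redundancy, weak knockdown and tissue differences, and then loosen the filters, which exclude unconserved and weakly paired triggers.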